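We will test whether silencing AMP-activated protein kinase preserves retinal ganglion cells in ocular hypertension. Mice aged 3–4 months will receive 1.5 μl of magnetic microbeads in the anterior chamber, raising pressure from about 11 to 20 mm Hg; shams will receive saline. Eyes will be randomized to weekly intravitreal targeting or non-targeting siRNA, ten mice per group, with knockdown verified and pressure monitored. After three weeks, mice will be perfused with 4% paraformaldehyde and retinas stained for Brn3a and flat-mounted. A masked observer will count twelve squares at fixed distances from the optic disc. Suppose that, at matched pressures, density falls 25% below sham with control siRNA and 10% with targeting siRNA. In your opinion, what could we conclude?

Taking sham density as roughly 3,000 Brn3a-positive cells per square millimetre, control siRNA leaves about 2,250 and targeting siRNA about 2,700. The question is whether anything besides survival could supply the difference of 450.

Pressure could stretch the retina and spread the same cells more thinly. A 25% fall in density would require 33% more area, or about 15% linear expansion, equivalent to a 3.3 mm eye growing to 3.8 mm. An extra 9 mm Hg for three weeks in an adult mouse would more plausibly give a few percent, lowering density by roughly 2–6%. That could slightly inflate both apparent losses, but it should affect both groups similarly at matched pressures. Explaining the treatment effect would require control retinas to be 20% larger than treated ones, which is implausible and would be obvious in the flat mounts.

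Stressed ganglion cells can also lose Brn3a before dying, so knockdown might preserve the marker without preserving the cell. To explain the whole difference, about one in six surviving control cells would have to be undetectable. Marker loss generally precedes death by days, while this injury accumulates over weeks. At an average loss of roughly 1% per day, a lag of two to four days would leave only a few percent alive but unstained, well short of that requirement. An RBPMS co-stain would check for a longer lag.

Provided the difference holds across animals, the reasonable conclusion is that AMPK-targeting siRNA partly protects retinal ganglion cells, preventing about 60% of the density loss at three weeks independently of pressure lowering. With knockdown verified, this supports a contribution of AMPK to pressure-induced cell loss. It does not establish lasting survival, preserved vision or that the relevant AMPK lies within the ganglion cells themselves.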